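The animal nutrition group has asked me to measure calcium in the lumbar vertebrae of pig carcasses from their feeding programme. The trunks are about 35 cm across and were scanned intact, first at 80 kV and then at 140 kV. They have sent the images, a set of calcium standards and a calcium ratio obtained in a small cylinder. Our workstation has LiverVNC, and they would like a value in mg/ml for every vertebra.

I could type in their ratio and let the software handle the larger trunk, but its size adjustment was built for iodine. Calcium's ratio moves less, so the adjustment overshoots. At this girth I would probably report only four-fifths of the mineral, with the remainder still showing on the virtual non-contrast image.

My first decision is therefore to untick the iodine beam-hardening correction. Their ratio also needs replacing. I will scan the standards in a pig-sized phantom, regress 80 kV HU on 140 kV HU, and use that gradient. With basis materials suited to the background, I can then build an enhancement-to-concentration line and check that the standards subtract to the calcium-free value.

Repeating the fit in their small cylinder will show which way size pushes our ratio, which I need before asserting any bias. It can go up in sequential imaging yet down in split-filter imaging, where the default can send abdominal results to either HU limit.

This reasoning rests on limited phantom evidence, and marrow differs from resin, so I will request chemical assays of a few vertebrae.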